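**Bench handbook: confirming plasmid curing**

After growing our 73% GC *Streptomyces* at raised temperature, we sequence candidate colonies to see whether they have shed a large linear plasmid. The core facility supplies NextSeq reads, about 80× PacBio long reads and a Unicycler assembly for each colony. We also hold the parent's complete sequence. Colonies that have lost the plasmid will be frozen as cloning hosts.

1. Assemble the PacBio reads separately, polishing with short reads if indels remain. Unicycler depends on its short-read graph, which can omit GC-rich DNA even when long reads cover it.
2. Align both assemblies to the parent at the nucleotide level. Hybrid completeness differs among labs, so check each colony.
3. Map raw PacBio reads to the parent, because long-read assemblies can miss plasmids too.
4. Label a colony "cured" only when both assemblies and the raw reads lack plasmid-specific sequence, since an assembly gap can resemble successful curing.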